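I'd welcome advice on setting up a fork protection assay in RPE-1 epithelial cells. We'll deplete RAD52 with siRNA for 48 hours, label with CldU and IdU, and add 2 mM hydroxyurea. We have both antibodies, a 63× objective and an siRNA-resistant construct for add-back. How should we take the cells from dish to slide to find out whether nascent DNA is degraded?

Choose the preparation bearing in mind that the thing you'll measure has two layers, and either one shows its entire outline. Wearing away a single layer leaves the outline as it was, so only damage through both gets counted.

For you, the layers are the paired nascent strands at a reversed fork. In fibroblasts given a RAD52 inhibitor, one appears to survive resection, and ordinary fibres look full length. I can only suspect the same of depleted epithelial cells, but direct spreading alone could leave you calling their forks protected when they aren't.

Build in S1 nuclease from the start, as you would for a gap assay, so that any surviving single strand is removed before you measure. Permeabilise attached cells for 5–10 minutes in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂, 300 mM sucrose and 0.5% Triton X-100. Wash with PBS and then S1 buffer, and incubate paired dishes with 20 U/mL S1 or buffer for 30 minutes at 37°C. Wash, scrape, pellet and spread.

If degradation is being masked, depleted cells should give shorter tracts than controls after digestion, and 50 µM mirin during the stall should prevent it. Since gaps are also cut, check that non-denaturing staining after a 20-minute IdU pulse rises on depletion and falls with mirin.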